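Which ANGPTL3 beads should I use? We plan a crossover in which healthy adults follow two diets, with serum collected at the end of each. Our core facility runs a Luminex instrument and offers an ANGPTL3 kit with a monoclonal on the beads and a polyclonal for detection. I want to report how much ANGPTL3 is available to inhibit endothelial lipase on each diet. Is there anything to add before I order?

Your beads will produce signal whenever both antibodies bind, and a single ANGPTL3 chain can satisfy both. That matters because full-length monomer is the most abundant form in healthy human serum. Inhibiting endothelial lipase in vitro requires trimers, so that monomer is probably inactive, and a total reading can greatly overstate what you want.

Put one monoclonal on the beads and use the same one, labelled, for detection. Capture uses up a monomer's only epitope, whereas a trimer has spares. This works with clone 1G12 on Meso Scale Discovery plates, but you will need to check it on beads, as you would a new clone.

Spike separate serum aliquots with wild-type trimer and monomeric L124A, then fractionate by size. Both should raise total ANGPTL3, in different peaks, but only wild type should clearly raise the same-antibody signal. If that fails, fix the reagents first.

Calibrate with verified trimer and keep feeding state constant. The ANGPTL3/8 complex inhibits about as well as trimer, so assay it separately and report both for each diet.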